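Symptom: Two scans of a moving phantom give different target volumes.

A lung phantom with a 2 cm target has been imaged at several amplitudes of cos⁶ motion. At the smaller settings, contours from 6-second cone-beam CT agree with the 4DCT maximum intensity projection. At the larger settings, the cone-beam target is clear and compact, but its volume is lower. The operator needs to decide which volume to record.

Compare the cone-beam volume with 1.2 times the stationary volume, πd³/6 for diameter d. A match, here about 5 cc, at amplitudes of 15 mm or more from center suggests that you have outlined little but the exhale position. Other positions receive too few views to contour. Agreement up to 10 mm offers no reassurance, because the failure sets in sharply and removes some 60% or more. Record the 4DCT envelope and confirm it with a 60-second scan. These cutoffs are untested for other target sizes, so find theirs by varying the amplitude.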